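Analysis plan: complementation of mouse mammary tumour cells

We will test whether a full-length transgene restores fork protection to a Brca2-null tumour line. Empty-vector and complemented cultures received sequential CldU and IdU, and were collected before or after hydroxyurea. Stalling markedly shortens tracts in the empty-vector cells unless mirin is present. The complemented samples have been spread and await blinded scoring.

We will score the conventional spreads. Prior S1 nuclease digestion is needed when degradation leaves one labelled strand that preserves apparent length. The defect under test is BRCA2 loss, which removes both strands and is already visible in our empty-vector cells.

For each line and replicate, we will divide median IdU length after stalling by its unstalled value, using dual-labelled fibres only. A ratio that rises towards one with the transgene will be read as correction of that defect. Independent cultures will be the units of comparison.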